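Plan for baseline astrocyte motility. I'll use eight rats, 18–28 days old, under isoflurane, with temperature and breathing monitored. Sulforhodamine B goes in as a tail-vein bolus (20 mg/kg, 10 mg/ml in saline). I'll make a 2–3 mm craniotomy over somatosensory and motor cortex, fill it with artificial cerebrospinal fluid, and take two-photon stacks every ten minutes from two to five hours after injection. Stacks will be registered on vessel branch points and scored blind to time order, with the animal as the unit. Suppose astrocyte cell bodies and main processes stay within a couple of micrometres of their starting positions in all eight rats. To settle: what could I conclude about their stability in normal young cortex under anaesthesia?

Could the dye make the cortex hyperexcitable, and so unrepresentative? That concern mainly applies to concentrated sulforhodamine placed directly on brain tissue. Only a small fraction of an intravenous bolus enters the brain, plasma levels will have fallen substantially by two hours, and isoflurane suppresses excitation. Extra activity would also be expected to cause swelling or movement, so it is a poor explanation for stillness in all eight rats.

I could conclude that astrocyte cell bodies and main processes in normal young sensorimotor cortex are positionally stable, to within about two micrometres over three hours under isoflurane. That applies to the structures I can resolve, leaving fine perisynaptic processes unmeasured.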